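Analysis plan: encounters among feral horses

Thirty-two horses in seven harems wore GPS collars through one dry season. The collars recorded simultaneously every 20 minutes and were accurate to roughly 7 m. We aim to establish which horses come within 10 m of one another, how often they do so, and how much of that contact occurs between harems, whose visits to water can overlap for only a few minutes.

We will fit a continuous-time movement model to each horse and predict positions on a shared one-minute grid. A 20-minute window, centred on a fix, will count once if any predicted separation is within 10 m. Summing minutes would inflate rates merely by adding time steps.

The central analysis will compare predicted and raw daily rates for every pair. Prediction reveals rare meetings, but independent smoothing can move harem-mates apart by enough to erase observed contacts. Neighbouring minutes share that displacement, so the window rule may not rescue them. Because constant companions have so many contacts at stake, losses can exceed gains.

Pairs will be classified as gained, lost, increased or decreased, separately within and between harems. We will also examine predicted separations at every raw contact. Predictions will serve to identify and locate rare links, and raw rates will accompany them wherever harem-mates lose contacts.

We will repeat the analysis at 5 and 15 m and with alternative fits. Accuracy for cohesive groups is unestablished, so we will thin simulated tracks of horses travelling together and count missed and false contacts.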